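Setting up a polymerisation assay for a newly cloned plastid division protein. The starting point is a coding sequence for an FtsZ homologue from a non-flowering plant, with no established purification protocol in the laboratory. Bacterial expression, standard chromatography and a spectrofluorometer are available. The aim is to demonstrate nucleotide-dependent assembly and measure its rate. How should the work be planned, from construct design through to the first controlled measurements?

I would express the mature protein in E. coli and follow assembly by 90° light scattering. Remove the transit peptide, using TargetP and an alignment with cyanobacterial FtsZ to choose the boundary. Make two codon-optimised constructs with slightly different starts, each with a cleavable N-terminal His-SUMO tag and the native C-terminus.

Induce BL21(DE3) with 0.2 mM IPTG overnight at 18 °C. Purify by nickel affinity, tag cleavage and gel filtration, then freeze aliquots with 10% glycerol. Some Physcomitrella FtsZs aggregate at neutral pH or higher salt. Yours may not, so first compare small lysates at pH 7.5 and 9.5 in 50 to 150 mM KCl. If it is insoluble in both, try an MBP fusion or refolding from urea.

Clarify the protein by centrifugation and start with 5 to 10 µM in 50 mM HEPES-KOH pH 7.5, 100 mM KCl and 5 mM magnesium chloride at 25 °C. If it aggregates, replace the HEPES with sodium-free 37.5 mM glycine-KOH pH 10 and add 5% glycerol. With both monochromators at 350 nm, record a baseline, add 1 mM GTP and follow for 30 minutes. Run GDP, no-nucleotide and no-protein controls, with E. coli FtsZ at pH 7.5 as a positive control.

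Measure initial slopes across 1 to 15 µM. These are relative rates, since bundling also increases scattering, so confirm assembly by pelleting or negative-stain microscopy and measure GTP turnover with malachite green. If the signal is weak, try GMPCPP or, provided the protein stays soluble, pH 6.5 to favour assembly.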